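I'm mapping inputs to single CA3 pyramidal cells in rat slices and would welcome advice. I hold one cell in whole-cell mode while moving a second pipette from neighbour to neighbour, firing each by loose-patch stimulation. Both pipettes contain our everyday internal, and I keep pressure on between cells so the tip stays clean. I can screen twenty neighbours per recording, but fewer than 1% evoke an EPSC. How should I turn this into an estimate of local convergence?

Hold off on that estimate, because your search may be silencing the inputs. Everyday internals contain ATP and GTP, and a pressurised pipette releases them whether or not it breaks in. They may suppress recurrent CA3 transmission enough to hide most connections while the recorded cell looks perfect.

1. Alternate slices between your current solution and one without ATP and GTP, changing it in both pipettes. Keep age, temperature, subregion and distances matched. This is the essential test.
2. Reduce pressure and unnecessary passes in both conditions, and watch for rundown without nucleotides.
3. Screen roughly 500 neighbours per condition, enough to distinguish about 1% from 4%, counting only those that actually spiked.
4. Divide connections by neighbours tested, and calculate the ratio between conditions with an interval that accounts for clustering by animal.

If omitting nucleotides clearly raises the yield, base your estimate on that condition and treat it as a likely undercount. Spill remains an unproven explanation with limited evidence behind it, so do not simply scale up your existing counts.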